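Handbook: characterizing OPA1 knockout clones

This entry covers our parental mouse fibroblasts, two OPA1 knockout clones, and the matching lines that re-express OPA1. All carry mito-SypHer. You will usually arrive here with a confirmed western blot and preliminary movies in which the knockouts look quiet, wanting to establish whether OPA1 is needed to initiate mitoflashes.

1. Find events in TMRM, recorded simultaneously with SypHer. A flash is the pH response to a transient depolarization, and a knockout can lose nearly all its flashes while depolarizing as often as ever. Mark abrupt, reversible TMRM losses beyond baseline noise, counting each synchronous region once.

2. Use 20 nM TMRM initially, at 37°C. Excite at 488 and 561 nm at least once per second, because flashes last only seconds.

3. Open SypHer only after marking events, so that it cannot bias selection. Confirm focus, then score whether it rises above noise within about one frame of each drop.

4. Report depolarizations per minute and coupling (drops with flashes divided by all drops) per cell. The first addresses initiation, and the second addresses the pH response. Eventless cells have zero frequency and undefined coupling.

5. Gather 60–200 drops per line over at least three experiments. Include the rescue lines to test specificity, expecting only partial recovery.

6. Verify parental coupling of around 90% or higher, since other laboratories report mixed results. Also check both probes' signals and cell health, because weak signals or apoptotic stress can mimic a defect.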